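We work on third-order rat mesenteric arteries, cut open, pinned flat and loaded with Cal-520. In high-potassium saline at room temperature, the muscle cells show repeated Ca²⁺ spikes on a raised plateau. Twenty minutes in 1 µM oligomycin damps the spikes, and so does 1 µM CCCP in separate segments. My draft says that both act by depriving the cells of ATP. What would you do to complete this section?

Hold that sentence for now. Oligomycin can raise reactive oxygen species (ROS) by keeping the respiratory chain reduced, and oxidation may account for part, or even most, of its effect on your spikes.

Give each drug, and vehicle, with or without 10 µM MitoTEMPO, a mitochondrial antioxidant. Separate spikes from the plateau by dividing F/F₀ by its asymmetric least squares baseline. For amplitude and frequency, compute 1 − after/before per rat, then compare unpaired groups with and without MitoTEMPO by Welch's test.

In parallel segments, measure both total ROS and superoxide, validating the assay with pyocyanin and N-acetylcysteine. Check with TMRE that oligomycin leaves mitochondria polarized while CCCP does not.

If MitoTEMPO protects against oligomycin only, write that ROS contribute to its action and that CCCP probably works through depolarization. If it protects against both, consider a shared oxidative cause. Any inhibition left once ROS are controlled calls for an ATP assay. Not every laboratory sees this behaviour, so let the rescue in your own arteries decide the wording.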